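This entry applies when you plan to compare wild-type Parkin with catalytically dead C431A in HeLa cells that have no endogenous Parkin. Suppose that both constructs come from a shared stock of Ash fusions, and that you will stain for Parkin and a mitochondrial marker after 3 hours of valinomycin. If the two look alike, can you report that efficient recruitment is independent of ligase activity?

Do not draw that conclusion from these constructs. Oligomeric Ash, like dimeric GST, lets C431A accumulate without the ubiquitination feedback that Parkin normally needs. This rescue requires phospho-ubiquitin binding, since the A320R mutation abolishes it. Self-association of the tag is the likeliest explanation, although loosening of Parkin's closed shape remains possible.

To fix the experiment, tag both proteins with HA alone or EGFP. Treat with 10 μM valinomycin for 3 hours, include DMSO controls, and compare at similar expression. Expect weaker recruitment of the mutant.

If you need some other tag, even a monomeric one, run its wild-type and C431A fusions beside the HA pair. First confirm that both wild types move well and that HA-C431A falls short of wild type, and troubleshoot if they do not. Change tags if your mutant clearly outperforms HA-C431A, and keep yours if both mutants are recruited poorly. This reveals masking without explaining it.

Save Ash-C431A for trapping Azami-Green-tagged E2 enzymes, and base your report on the HA or EGFP pair.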